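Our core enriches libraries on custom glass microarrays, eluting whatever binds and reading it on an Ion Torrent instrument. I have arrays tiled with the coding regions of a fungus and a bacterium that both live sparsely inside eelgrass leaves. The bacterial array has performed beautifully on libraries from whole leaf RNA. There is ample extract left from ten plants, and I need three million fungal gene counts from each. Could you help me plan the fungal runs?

Put a poly(A) selection step ahead of the fungal libraries, and continue using total RNA for the bacterium. Probes on glass face the same excess of rRNA as probes in solution, and good bacterial performance does not show that they will exclude it for a eukaryote.

Without selection, budget for 20-30% of fungal reads landing countably in genes, nearer 20% in sparse leaves, with a large burden of multimapping rRNA. With selection, budget for about 50%. Dividing your three million counts by those fractions gives up to 15 million fungus-mapped reads versus 6 million. Divide again by the share of all reads that maps to the fungus, and add a duplicate allowance before booking chips.

Treat these as opening estimates, since outcomes vary by lab and your platform may differ. Prepare your least colonized plant both ways, align against a combined eelgrass, fungal and bacterial reference, and compare mapped, coding and ribosomal shares. Turn off any unique-alignment filter, which would conceal repeated rRNA loci.

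Screen the probes against fungal and plant rRNA too, though that alone may not stop carryover. Skip selection if the transcripts you care about lack poly(A) tails.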